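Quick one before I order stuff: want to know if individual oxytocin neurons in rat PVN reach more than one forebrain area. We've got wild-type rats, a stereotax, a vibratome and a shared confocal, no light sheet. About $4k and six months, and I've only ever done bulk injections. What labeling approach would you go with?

I'd use two-color retrograde tracing with oxytocin immunostaining. A cell containing both tracers and oxytocin answers your question, using injections you already know.

Choose two well-separated targets, such as accumbens and central amygdala. Order cholera toxin B (CTB) conjugated to Alexa 488 and 555, an oxytocin or oxytocin-neurophysin antibody and a far-red secondary. Inject 200 to 300 nl of 0.5 to 1% CTB per target on the same side, leaving the pipette in for ten minutes. Dissolve it gently, without vortexing. Perfuse after 7 to 10 days, cut at 40 to 50 µm and count from confocal stacks throughout PVN.

Pilot two or three rats, then allow eight to ten more, swapping colors in half. That should roughly fit your budget, depending on housing and confocal fees. Check every injection site and exclude ventricular leaks. Also give one rat both tracers mixed at one site to see how much double labeling you can detect at best. Oxytocin fibers are sparse, so counts will be underestimates and a negative result is weak evidence.

If CTB labels too few cells, try Retrobeads, or Fluoro-Gold with antibody detection. If you can't name candidate targets, map them first with an oxytocin-promoter AAV reporter. Sparse viral labeling with full axon reconstruction reveals more, but is unrealistic on your timeline.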